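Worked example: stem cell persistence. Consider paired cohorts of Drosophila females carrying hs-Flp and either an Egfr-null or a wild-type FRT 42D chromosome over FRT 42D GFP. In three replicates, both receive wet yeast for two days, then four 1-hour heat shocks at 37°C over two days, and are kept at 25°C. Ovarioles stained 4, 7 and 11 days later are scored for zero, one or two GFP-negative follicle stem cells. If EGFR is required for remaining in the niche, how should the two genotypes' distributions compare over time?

I start with what the heat shocks produce. Recombination in a dividing stem cell can leave a GFP-negative daughter in the niche, so, scoring two stem cells per ovariole, I expect mostly zeros and ones at first, with a few twos. Afterwards, replacement turns a one into a zero if the marked cell is lost, or into a two if its progeny take over. For a neutral wild-type clone, those outcomes should be about equally likely.

I wonder whether the mutant stock might simply make fewer clones, which could resemble loss. Both cohorts use the same FRT site and heat shocks, and the cells are still heterozygous when they recombine, so I don't expect a large difference. More importantly, poor induction only lowers the starting frequency. It cannot make that frequency keep falling between days 4 and 11, so comparing each genotype with its own first time point separates the two explanations.

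I also wonder whether mutant cells could leave before day 4. Some probably will, so I wouldn't interpret an early deficit on its own. To hide the trend, though, nearly all would have to be gone by then. Inherited receptor must decay and a competitor must take the position, so I think early loss is more likely to understate the effect than erase it.

So in controls, I expect the one-cell class to shrink gradually while the zero and two classes grow about equally, leaving the overall fraction of GFP-negative stem cells roughly constant. If EGFR is required for staying in the niche, the mutant one-cell class should shrink faster and feed almost entirely into the zero class, with twos remaining rare or disappearing. The mutant marked fraction may already be lower at day 4, and should fall further behind controls by days 7 and 11.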